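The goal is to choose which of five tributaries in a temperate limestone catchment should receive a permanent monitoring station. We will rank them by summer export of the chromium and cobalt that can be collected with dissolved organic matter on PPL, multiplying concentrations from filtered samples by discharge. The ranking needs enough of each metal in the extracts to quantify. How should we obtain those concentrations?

All filtrates will be adjusted to pH 2 with trace-metal-grade HCl before loading. At natural pH, such river water yields only about a quarter as much cobalt and tens of times less chromium, which could leave the ranking dominated by blank noise. We will first compare replicate extractions of one representative water at both pH values, element by element, with separate blanks for each. Exports will be reported as metal extractable by PPL at pH 2, without implying intact natural complexes, and the station will go to the tributary ranking highest after blank correction.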